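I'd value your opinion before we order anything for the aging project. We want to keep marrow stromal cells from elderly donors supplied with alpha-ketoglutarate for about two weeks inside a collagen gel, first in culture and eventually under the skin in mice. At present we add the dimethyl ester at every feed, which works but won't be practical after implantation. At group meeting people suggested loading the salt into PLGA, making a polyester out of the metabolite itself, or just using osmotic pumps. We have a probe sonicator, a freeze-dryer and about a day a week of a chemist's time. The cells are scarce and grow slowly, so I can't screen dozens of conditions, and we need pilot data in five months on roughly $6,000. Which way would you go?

I'd make the polyester and keep pumps as the fallback. It carries plenty of metabolite, and small particles can deliver it inside cells, as your ester does. The salt tends to escape PLGA within days. The main risks are underdosing and diol toxicity, so test both early.

1. In month one, melt-condense alpha-ketoglutaric acid with equimolar 1,8-octanediol at 120 °C under vacuum for 36 hours. Precipitate from dichloromethane into methanol. Shorter diols generally release faster, so hexanediol is another candidate. Avoid decanediol, which is more toxic and gives particles that can suppress osteoblast differentiation and amplify macrophage inflammation.
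2. Sonicate 50 mg polymer in 1 mL dichloromethane into 10 mL of 2% polyvinyl alcohol for two minutes, aiming for roughly 0.1 µm. Evaporate, wash at 16,000 g and freeze-dry.
3. In month two, measure 14-day release at pH 7.4 and 5, check endotoxin, and screen 10, 50 and 200 µg/mL on MC3T3-E1 cells to spare your donors. Read viability and alkaline phosphatase, including a free diol control.
4. In month three, test the winner at two doses in collagen with three donors, against untreated cells, blank PLGA and the dimethyl ester. Incubate cells with particles overnight before embedding, since collagen limits contact.
5. Use the remaining time for a small mouse pilot, applying for approval now.

Allow roughly $1,500 for chemistry, $2,000 for culture and $2,500 for mice.

If nothing approaches the ester's effect by week ten, switch to two-week pumps with a catheter to the gel. Check first that your cells respond to the salt, because the ester hydrolyzes in water.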